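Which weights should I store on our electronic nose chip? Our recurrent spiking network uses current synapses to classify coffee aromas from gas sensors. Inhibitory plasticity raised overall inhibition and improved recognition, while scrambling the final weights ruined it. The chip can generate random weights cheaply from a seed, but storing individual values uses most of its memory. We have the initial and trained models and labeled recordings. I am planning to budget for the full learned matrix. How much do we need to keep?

Best answer: You may need only a seed, an inhibitory scale factor, and a readout. Scrambling can leave busy neurons with too little inhibition, so it can ruin a network whose improvement came almost entirely from overall balance.

Test that before allocating memory. For both saved models, calculate g as the magnitude of mean inhibitory charge per spike divided by mean excitatory charge per spike. Generate fresh weights from your original distribution and multiply the inhibitory ones by g_trained/g_initial. Run the same recordings with plasticity disabled.

Check that rates, spike irregularity, correlations, and leading principal component variance resemble those of the trained model, adjusting g on those measures if necessary. Give each frozen network its own newly fitted readout. On held-out recordings, (trained − random) / (trained − initial) tells you what fraction of the accuracy gain the cheap design sacrifices. Repeat over seeds to get an interval.

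If the sacrifice is negligible, use scaled random weights. Otherwise, storage may be worth its cost. Recovery is not established across tasks, so include your most confusable coffees before committing.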